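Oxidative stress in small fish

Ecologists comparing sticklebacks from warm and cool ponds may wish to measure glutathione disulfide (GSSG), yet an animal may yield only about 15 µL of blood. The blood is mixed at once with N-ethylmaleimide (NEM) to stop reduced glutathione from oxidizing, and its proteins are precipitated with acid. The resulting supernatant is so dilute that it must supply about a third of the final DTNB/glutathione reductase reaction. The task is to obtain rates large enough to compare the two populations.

NEM inhibits the reductase and has to be extracted, but the extracting solvent can become a second inhibitor. Expect dichloromethane to take away around half the rate, chloroform somewhat more, and ethyl acetate the great majority. Solvent dissolved in the sample is the likely cause. Standards given the same treatment compensate numerically, yet faint samples remain faint.

Choose 1-octanol, whose very low water solubility allows about 95% of the rate to survive. Mix one volume of supernatant with five of octanol for two minutes, centrifuge briefly, and draw off the floating solvent. Complete three rounds, each of which takes out about four fifths of the remaining NEM. Neutralize the aqueous phase and assay it without evaporation, reading blank-corrected slopes against standards prepared the same way.

The procedure's support comes from human blood and yeast enzyme, so its performance in fish must be established. Measure replicate precision and recovery of added GSSG in pooled stickleback blood, and compare an extracted standard with one in buffer. Solvent choice should matter less if extracts can be heavily diluted, and this inhibition does not affect chromatographic detection.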